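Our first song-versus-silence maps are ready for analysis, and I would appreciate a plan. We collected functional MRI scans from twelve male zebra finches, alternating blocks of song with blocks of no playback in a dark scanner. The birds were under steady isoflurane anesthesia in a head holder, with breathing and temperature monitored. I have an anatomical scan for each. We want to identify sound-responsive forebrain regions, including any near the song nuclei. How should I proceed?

Most people would begin by contrasting song blocks with rest blocks in all the birds, and that is the right analysis here.

The contrast becomes misleading in awake, freely moving finches. Song can make them hop even in darkness, activating tissue beside the song nuclei, so those experiments need extra animals and a comparison restricted to still ones. Your birds were anesthetized and held in place in both conditions. They could not hop in response to song, so you need no behavioral selection or extra birds to cover it.

1. Realign the images, run your usual quality checks, and register each bird's scans to a common anatomy.
2. Fit each bird's time series with the song blocks convolved with a suitable hemodynamic response.
3. Test the twelve song-minus-rest estimates at the group level, correcting for multiple comparisons.
4. Report reliable increases as responses to the sound under anesthesia, relative to background scanner noise.

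Label clusters only as finely as your voxels permit, since one voxel may span a song nucleus and its auditory border.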